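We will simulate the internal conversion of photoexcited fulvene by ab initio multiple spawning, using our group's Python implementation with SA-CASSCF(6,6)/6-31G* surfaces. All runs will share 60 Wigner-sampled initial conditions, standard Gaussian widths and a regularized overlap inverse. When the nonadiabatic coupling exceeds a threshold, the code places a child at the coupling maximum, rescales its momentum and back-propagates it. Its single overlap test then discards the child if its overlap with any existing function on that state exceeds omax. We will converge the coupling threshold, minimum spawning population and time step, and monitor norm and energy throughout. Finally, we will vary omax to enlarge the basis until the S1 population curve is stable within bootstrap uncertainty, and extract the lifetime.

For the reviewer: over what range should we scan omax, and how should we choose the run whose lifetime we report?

Because the only overlap test rejects children that resemble existing functions, raising omax admits more of them. Low values risk discarding functions needed to carry population between states, which matters in fulvene because the wavepacket can return through the coupling region. Values near one admit near duplicates, adding cost and making the overlap matrix almost singular. Had the same parameter also set a minimum overlap between parent and child, raising it could choke off spawning, but your code has no such test. The scan therefore does what you intend.

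Several other explanations for a misleading curve are already covered. A coupling threshold or minimum population that blocks useful spawns could produce a false plateau, but you converge both first. Differences in sampling cannot masquerade as an omax effect, since every run shares the same 60 initial conditions. Serious integration trouble should appear in your time step tests or in the norm and energy. Near linear dependence remains possible at the top of the range, although the regularized inverse should handle moderate redundancy. It does so by suppressing nearly redundant directions, so I expect the last increases in omax to add little.

The remaining issue is what counts as stable. Variation among initial conditions may give each curve a wide bootstrap band, within which a systematic drift could hide. Your shared sampling lets you avoid this by resampling the same initial conditions for both runs and examining the difference between their curves.

I am fairly confident that the procedure is sound, though less sure where the plateau will begin. Go ahead with omax values of 0.4, 0.5, 0.6, 0.7, 0.8 and 0.9, extending to 0.95 only if the curve is still moving. Identify the range over which the paired differences in population and lifetime are small compared with the sampling uncertainty, while norm and energy remain well behaved. Report the lifetime from the largest numerically stable basis on that plateau, with its bootstrap interval, and show the neighboring runs as evidence of convergence.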